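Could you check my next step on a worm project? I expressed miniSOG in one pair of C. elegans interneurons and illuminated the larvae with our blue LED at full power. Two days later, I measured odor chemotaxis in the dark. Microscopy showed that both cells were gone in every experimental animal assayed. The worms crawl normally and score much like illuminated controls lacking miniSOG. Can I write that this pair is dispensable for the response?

Scores like yours come from a nervous system operating without two of its cells. The light acted days earlier, causing miniSOG to kill them, and played no part during the assay.

Brightness complicates a null result when an opsin is altering a living neuron during the task. An effect present in dim light can then disappear at full power, so one must try several intensities with controls at each. Your microscopy removes that concern. The cells are absent, and weaker illumination would only risk leaving some alive.

Go ahead with the ordinary analysis. For each plate, calculate the chemotaxis index as worms at the odor minus worms at the solvent, divided by all worms scored. Treat plates as replicates and estimate the difference between ablated and control groups with a confidence interval. Your illuminated controls account for lasting effects of the exposure itself.

If that interval excludes any deficit large enough to matter, write that the pair is dispensable for this response under your conditions. As with any ablation, mention that the remaining circuit may have compensated.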